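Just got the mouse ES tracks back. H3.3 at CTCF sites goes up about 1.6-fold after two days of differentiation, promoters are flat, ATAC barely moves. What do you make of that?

My best guess is a modest increase in H3.3 deposition or retention in the nucleosomes flanking CTCF sites that were already open. Flat ATAC is compatible with that, because histone composition can change without accessibility changing. Flat promoters argue against a simple difference in ChIP efficiency, although they don't exclude one. I wouldn't call it faster turnover yet, since steady-state H3.3 can rise through either more deposition or less loss.

There are three other explanations I'd check:

- The cell cycle may have slowed. ES cells divide quickly, and differentiation lengthens G1, so H3.3 is diluted less often by replication. Promoters that already exchange rapidly could be near saturation while CTCF sites catch up. An EdU and DNA content profile will show whether cycling changed, and a similar gain at other sites with moderate starting H3.3 would favor this explanation.
- Normalization may be hiding a broader change. Without a spike-in, you know only that CTCF sites rose relative to the rest of the library. Compare signal over background in each replicate, and confirm a few sites by ChIP-qPCR with spike-in chromatin.
- A subset may be driving the mean. CTCF sites near newly activated enhancers or within induced genes could gain H3.3 through transcription. Split them into promoter, enhancer, genic and remaining sites, and see whether the last group still rises.

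Start with a heatmap of the per-site change, centered on oriented CTCF motifs, beside control regions matched for starting H3.3. Choose the sites from independent CTCF peaks to avoid selection bias. A gain confined to the nearest few nucleosomes, present in every replicate and absent from the controls, would convince me that it is specific. With only one replicate, 1.6-fold is just a lead.

If it holds, do CTCF ChIP at both time points to see whether binding changed, followed by a tagged H3.3 pulse-chase at days 0 and 2 to distinguish faster exchange from longer retention.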